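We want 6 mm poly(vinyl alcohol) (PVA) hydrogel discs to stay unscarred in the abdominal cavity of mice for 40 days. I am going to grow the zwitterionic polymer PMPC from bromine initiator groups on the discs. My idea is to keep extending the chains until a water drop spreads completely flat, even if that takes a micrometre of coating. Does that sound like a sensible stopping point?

**Best answer:** No. On PVA in the mouse abdomen, that perfectly wetting micrometre coat yields capsules several times thicker than no coat at all. A nanometre coat leaves wetting almost unchanged and prevents encapsulation at 40 days.

Limit growth with free initiator. Put the discs in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. Bubble argon for at least 30 minutes, illuminate at 365 nm for 20 hours and wash well. Look for surface phosphorus to confirm grafting. Then compare capsule frequency and thickness with bare and initiator-only discs after about 40 days in mice.

**Follow-up:** That's odd. Do we actually know why more of the same polymer is worse?

**Reply:** The reason hasn't been pinned down. The thick coat is rougher, which could be the cause, but so could thickness itself. The short coat's protection is also unexplained, since bare PVA is almost as smooth and usually gets encapsulated. Neither question changes your choice. Grow the short chains and keep them if they beat your bare discs.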